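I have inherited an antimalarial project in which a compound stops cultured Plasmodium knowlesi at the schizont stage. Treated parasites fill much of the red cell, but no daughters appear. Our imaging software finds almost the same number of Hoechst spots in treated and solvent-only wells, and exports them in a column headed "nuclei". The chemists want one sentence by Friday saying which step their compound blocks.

A quick reply of "nuclear division is unaffected" could dismiss the very step the compound stops. The software sees DNA, and chromosome sets can move apart while remaining within one undivided nucleus.

I will rename that column "Hoechst foci", repeat the treatment, and also count nuclear bodies on Giemsa smears taken at the same time. Both counts get the same bins, set from mature knowlesi controls. If only the Giemsa count drops relative to solvent, I will suspect the final division. Crowded nuclei can merge on smears, so confirmation needs envelope imaging.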